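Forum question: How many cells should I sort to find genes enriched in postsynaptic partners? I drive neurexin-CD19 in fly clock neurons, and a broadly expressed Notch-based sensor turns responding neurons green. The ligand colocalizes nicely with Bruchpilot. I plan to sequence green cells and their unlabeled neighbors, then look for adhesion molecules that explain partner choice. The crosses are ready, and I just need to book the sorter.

Best answer: Establish what green means before choosing a sample size. Neurexin fusions can label unconnected neurons even with excellent colocalization, probably because ligand on axon shafts also signals. Your gene list could partly describe bystanders, and sorting more cells will not remove that bias.

Screen your fusion alongside neuronal synaptobrevin and syndecan versions, using a receptor with neuroligin's intracellular domain. Put ligand in one olfactory receptor neuron class and receptor only in projection neurons, covering many glomeruli. With a membrane-bound reporter, count uniglomerular neurons labeled in the wrong glomeruli. Keep a ligand only if that count stays at the no-driver level at your working dose. Leave multiglomerular neurons out of this count.

Then compare the passing ligands in clock neurons. Synaptobrevin tends to be more consistent there, while syndecan can label the donors, contaminating your sort. Stain for receptor too, since unlabeled cells may be missed partners.

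The evidence is narrow and not all labs agree, so check known non-partners near your own axons. Confirm key connections by electron microscopy or paired recordings.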